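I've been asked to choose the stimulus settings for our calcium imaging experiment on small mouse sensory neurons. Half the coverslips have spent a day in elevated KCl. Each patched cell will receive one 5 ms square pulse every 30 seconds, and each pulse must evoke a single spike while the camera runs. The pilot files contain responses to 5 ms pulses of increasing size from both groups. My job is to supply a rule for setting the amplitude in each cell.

I should use the ordinary threshold search with 5 ms square pulses, then set the amplitude a little above the value I find.

The KCl treatment did make me pause. If I were asked whether it reduced excitability, a first spike would be weak evidence. Fast pulses can beat sodium channel inactivation, leaving a neuron looking normal even though it fails during slow or sustained input. That question would call for ramps, a tally of ramp failures, and long steps up to four times rheobase.

Here, though, the only stimulus these cells will receive is the same brief pulse I am calibrating, with ample recovery between trials. An onset spike is exactly what we need. A ramp threshold would not tell me how large to make that pulse.

For each neuron, I'll use the holding potential planned for imaging, raise the current until it fires, add a modest margin, and confirm over several repeats that each pulse gives exactly one spike. We'll save the voltage trace during imaging to catch any misses.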